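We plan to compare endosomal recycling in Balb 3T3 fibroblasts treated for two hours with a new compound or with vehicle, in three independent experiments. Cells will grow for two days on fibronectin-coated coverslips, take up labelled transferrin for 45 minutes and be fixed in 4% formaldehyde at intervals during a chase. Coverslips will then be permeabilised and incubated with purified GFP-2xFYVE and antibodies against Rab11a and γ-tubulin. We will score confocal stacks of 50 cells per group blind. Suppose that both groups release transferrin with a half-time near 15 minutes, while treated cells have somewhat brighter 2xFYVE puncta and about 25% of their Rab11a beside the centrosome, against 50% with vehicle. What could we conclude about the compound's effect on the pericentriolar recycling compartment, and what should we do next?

It's tempting to say that the compound disperses the recycling compartment without affecting its function, but we should ask what each measurement supports.

Could the Rab11a shift be a scoring artefact? Blinding deals with observer bias, and γ-tubulin gives us an independent landmark. If the shift holds across all three experiments, we can believe it. Still, a smaller fraction beside the centrosome could mean that the membranes moved, or that Rab11a left membranes that stayed put.

Does unchanged release show that the compartment works? Transferrin can return directly from early endosomes or travel through the slower Rab11 route. If entry into the slower route fell, more could leave directly, and the overall half-time might barely move. Equally, dispersed recycling endosomes can work well. Both explanations fit our 15 minutes.

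The brighter 2xFYVE puncta don't separate them. We add the probe after fixation, so it cannot have disturbed trafficking, but brightness could reflect more accessible PI3P, larger endosomes or clustering. It hints at an early endosome change without demonstrating rerouting.

So we can conclude that the compound reduces the pericentriolar share of Rab11a without detectably changing bulk transferrin release. We can't yet call the compartment either lost or functionally intact.

Our next step should be to follow the cargo in the stacks we already have. At each chase time, we should measure transferrin intensity beside the centrosome, in peripheral Rab11a structures and in 2xFYVE puncta, keeping the analysis blind and treating the experiment as the replicate. Normal central filling and emptying would suggest that mainly the marker moved. Passage through scattered Rab11a structures would favour a relocated, working compartment. Loss from 2xFYVE puncta with little appearing in Rab11a structures would favour a bypass.

We'd lean towards relocation, though only weakly. Since a 45-minute load fills both routes, we should confirm any apparent bypass with a short pulse and closely spaced chase before claiming it.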